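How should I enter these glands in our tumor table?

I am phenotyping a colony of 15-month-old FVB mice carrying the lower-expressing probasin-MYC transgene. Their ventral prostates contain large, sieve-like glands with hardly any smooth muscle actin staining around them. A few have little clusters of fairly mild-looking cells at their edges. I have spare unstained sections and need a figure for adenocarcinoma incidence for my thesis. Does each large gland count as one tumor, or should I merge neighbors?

Glands like these develop because MYC-driven cribriform lesions lose their muscle before their basal cells, often while still pre-invasive. They may not be carcinomas at all.

Stain adjacent spares for keratin 5 or p63, using benign glands as positive controls. Count unequivocal carcinoma only where glands infiltrate stroma or fat and completely lack basal cells, confirmed at another level.

Do inspect those mild clusters, since early invasion buds from cribriform glands and shows less atypia than prostatic intraepithelial neoplasia. If they enter stroma, list them separately as apparent microinvasion, noting any basal cells.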